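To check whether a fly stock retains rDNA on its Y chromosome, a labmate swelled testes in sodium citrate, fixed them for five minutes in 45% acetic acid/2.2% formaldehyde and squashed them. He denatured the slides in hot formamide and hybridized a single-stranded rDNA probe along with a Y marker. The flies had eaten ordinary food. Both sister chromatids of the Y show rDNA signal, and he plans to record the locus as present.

The slides were denatured in hot formamide, so both sisters should bind the probe without any BrdU labeling. Such signal would be a warning in CO-FISH, where only digestion of a BrdU-containing strand is supposed to expose the target. In that assay, 45% acetic acid can cause unwanted hybridization, and 13% acetic acid/4% formaldehyde is used instead. This experiment deliberately exposes both strands and asks only whether the sequence is there. His fixative is appropriate, and he can record the Y locus as present.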